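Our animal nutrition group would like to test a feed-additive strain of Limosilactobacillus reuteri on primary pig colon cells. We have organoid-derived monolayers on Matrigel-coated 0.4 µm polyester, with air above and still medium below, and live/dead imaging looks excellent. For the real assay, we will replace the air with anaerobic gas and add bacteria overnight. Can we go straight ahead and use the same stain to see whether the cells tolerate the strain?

I would sort out the membrane first, or you may blame a harmless strain for a failing culture. Human colonic sheets on your support can look perfect in air and then slough off during anaerobic coculture. The remedy is a thin collagen film anchored to 8 µm polyester. Don't skip the film, or the cells won't form a continuous layer.

Prime the membrane with plasma for 5 minutes, followed by 5% aminopropyltriethoxysilane for an hour, washing, and 1% glutaraldehyde for half an hour. Once it is dry, pipette 200 µL of neutralized collagen I at 1 mg/mL into a 12 mm mold on top. Allow 30 minutes at 37 °C for gelling and at least 5 hours at 40 °C for drying. Rinse, attach to a gas-tight insert, disinfect, and finish with 1% Matrigel.

I can't promise this transfers to pigs, so try both supports anaerobically, with and without bacteria. Keep your stain, but also measure total covered area, because staining overlooks cells that have fallen off.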